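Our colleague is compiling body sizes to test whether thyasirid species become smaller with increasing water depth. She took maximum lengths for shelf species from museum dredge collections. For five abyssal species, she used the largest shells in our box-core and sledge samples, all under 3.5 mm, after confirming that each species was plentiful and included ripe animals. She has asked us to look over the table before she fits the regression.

The abyssal maxima need checking first. Bivalves can grow after maturing, and sledges and small cores may consistently miss large animals that are deeply buried, rare or patchy. Because your gear changes with water depth, this could create or steepen the trend. Add gear, penetration and sampled area to the table, then search sediment-rich abyssal trawl collections for larger individuals, including any filed under other names. Where none of these hauls exist, mark the lengths as lower bounds. Refit using only species with deep, large-volume sampling. If too few remain, report the trend as unresolved.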